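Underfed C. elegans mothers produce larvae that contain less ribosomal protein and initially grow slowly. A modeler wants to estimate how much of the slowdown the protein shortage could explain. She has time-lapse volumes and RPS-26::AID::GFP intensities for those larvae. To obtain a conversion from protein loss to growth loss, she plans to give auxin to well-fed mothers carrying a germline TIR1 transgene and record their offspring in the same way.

Hatchling protein equals what is deposited, plus embryonic synthesis, minus degradation. Auxin therefore helps only if TIR1 causes a loss that lasts until hatching. Let d be that fractional loss, measured as fluorescence per area against untreated controls. The conversion is Δg/d, where Δg is the decrease in d(ln V)/dt over hours 2.5-6, before L1 recovery. With gld-1p, d can stay near zero even at 1 mM, making the ratio meaningless. So choose sun-1p first, give 250 µM for 24 hours from L4, and verify that d is 0.10-0.15, since evidence is limited. Assuming linearity, multiply Δg/d by the diet-induced loss.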